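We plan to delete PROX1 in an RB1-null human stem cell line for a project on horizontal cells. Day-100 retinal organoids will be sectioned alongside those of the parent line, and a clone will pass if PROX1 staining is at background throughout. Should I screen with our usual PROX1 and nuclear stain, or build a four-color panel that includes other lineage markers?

Use of a lineage marker in tumor-like tissue always makes me pause, because cells outside the lineage may express it and be counted under the wrong name. In RB1-null organoids, cycling cone precursors carry PROX1. Anyone counting horizontal cells needs a cone marker in the same cell, or a dwindling population can appear to be growing.

Your parent sections may well contain those precursors, but your pass rule never asks what kind of cell is stained. Real PROX1 signal in a cone precursor fails a clone just as it would in a neuron, and a blank section is blank for both.

Go with the two-color stain. Process parent and edited organoids together, image them at identical settings, and judge background against your usual negative control.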